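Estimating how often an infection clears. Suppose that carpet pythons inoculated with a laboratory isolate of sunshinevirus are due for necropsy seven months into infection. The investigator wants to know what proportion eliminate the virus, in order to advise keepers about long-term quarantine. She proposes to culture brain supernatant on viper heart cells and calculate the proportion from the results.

This design would count infected snakes as recovered. At seven months, the brain is the most consistently damaged organ but yields no virus in routine culture. Culture liver and kidney instead, pooled or separately, since they often yield it. Before necropsy, collect weekly oral-cloacal swabs into 3 mL of sterile phosphate-buffered saline, and culture those with high quantitative PCR loads after 0.45 µm filtration. Such swabs can succeed even when tissues later fail. Because negative cultures cannot establish clearance, report the culture-positive proportion as a minimum for each sampling date, and advise continued quarantine.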